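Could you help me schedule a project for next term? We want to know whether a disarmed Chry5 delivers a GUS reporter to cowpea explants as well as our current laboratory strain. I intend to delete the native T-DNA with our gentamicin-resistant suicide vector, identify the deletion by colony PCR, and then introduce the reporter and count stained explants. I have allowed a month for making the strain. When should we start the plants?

Tie the sowing date to a verified deletion. In Chry5, a suicide donor can produce no detectable T-DNA crossovers, and your month could disappear into screening. Harsher counterselection would not supply the missing event.

At the first stall, plate three samples on gentamicin: cells without DNA, cells with your donor, and cells with a replicating gentamicin-resistant plasmid. Replace the marker if the first grows, and improve delivery if the third gives few colonies. Check donor colonies by junction PCR. Verified integrants let you finish conventionally, without a scar.

With sound controls and no integrants, move to this route, which can recover the Chry5 deletion:

1. Put sacB and a red chromoprotein on a replicating pVS1 backbone that has no T-DNA borders.
2. Add 1-kb arms matching the DNA beyond the outermost borders. Between them, insert spectinomycin resistance and GFP, with directly repeated FRT sites around the pair.
3. Verify that your parent is spectinomycin-sensitive, electroporate, and select on 100 µg/mL spectinomycin for three days at 28°C.
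4. Grow about eight colonies overnight in separate antibiotic-free cultures.
5. Spread them on M9 containing spectinomycin and 10% sucrose.
6. Let the colors develop, then restreak green colonies with no red. This matters because surviving sucrose does not prove that the backbone is gone.
7. Confirm the replacement using PCR primers outside both arms.
8. Remove the cassette with an unstable Flp plasmid, leaving one FRT scar. Check for loss of green and confirm by PCR, then grow without antibiotics and verify that the Flp plasmid is lost.
9. Sequence the genome and confirm that the strain forms no galls while the parent does.

Your GUS assay then tests DNA delivery, which the gall assay cannot establish. Raise plants for the gall test once step 7 passes, and start the cowpea comparison after step 9.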